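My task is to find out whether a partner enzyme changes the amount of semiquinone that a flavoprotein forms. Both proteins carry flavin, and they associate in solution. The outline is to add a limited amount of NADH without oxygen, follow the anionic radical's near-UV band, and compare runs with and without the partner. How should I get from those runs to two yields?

Fitting with free-protein spectra assumes that mixing leaves those spectra unchanged, so I need to test that first. With Acidaminococcus fermentans EtfAB, Bcd increases the radical yield while the 377 nm trace stays nearly flat, probably partly because binding dims the radical. For another pair, this is only a risk to check.

I'll titrate my flavoprotein anaerobically with dithionite until the radical peak is highest, add partner at working concentrations, and compare the spectrum with the sum of the separate ones. Then I'll repeat with oxidized protein to see whether any change is specific to the radical. If only the semiquinone mixture changes, I'll compare it with equally concentrated unmixed semiquinone by electron paramagnetic resonance (EPR). Fewer spins would mean radical loss, while an equal count would point to an optical effect.

If the spectra add up in all relevant redox states, I'll fit as usual. If they don't, or the trace is flat where I expect radical, I'll freeze replicate endpoints with and without partner and count them by nonsaturating EPR against semiquinone standards.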